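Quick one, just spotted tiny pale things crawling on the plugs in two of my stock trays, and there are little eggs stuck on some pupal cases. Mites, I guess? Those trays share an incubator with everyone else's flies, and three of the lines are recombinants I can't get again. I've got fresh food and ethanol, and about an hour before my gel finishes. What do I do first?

Yes, treat it as mites, and get those two trays out of the incubator first. Bag them for the move and park them away from the fly room, standing in a shallow moat of soapy water. Message the others now so they can check their stocks.

Next, rescue the three recombinants. Tip adults only into fresh food with tight new plugs, making two vials per line if numbers allow. Check for hitchhikers under a scope if you can, but keep off the shared CO2 pad. Put the new vials in their own quarantine tray, and keep the originals isolated as backups until you see larvae in the new ones.

Spend the remaining time wiping the shelf, door handle and bench with 70% ethanol and looking over neighbouring trays. Bag anything expendable and freeze it at −20°C for a couple of days before discarding. Change gloves before going back to your gel, and flip the other affected stocks afterwards.

Then transfer the adults every two or three days for at least three rounds, which leaves the mites behind, and keep the last vials. Quarantine for two generations, checking plugs and pupal cases weekly. If a precious line has few adults or stays infested, brush individual pupae clean under the scope and move them to fresh food.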